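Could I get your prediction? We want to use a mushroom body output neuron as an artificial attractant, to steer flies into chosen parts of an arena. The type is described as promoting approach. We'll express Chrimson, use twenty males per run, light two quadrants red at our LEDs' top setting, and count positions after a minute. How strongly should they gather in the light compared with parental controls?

You're treating the direction of a response as a fixed property, then choosing the strongest stimulus to get the most of it. But where a stimulus acts through an interconnected system, changing its strength can change the kind of response too.

"Promotes approach" describes your neuron at whatever dose was used to label it. With some mushroom body output neurons, the effect of activation on preference switches sign across intensities. Even controls can go from avoiding the light to seeking it. This is known for very few types and remains unexplained, so I can't promise attraction. Your flies might ignore those quadrants or leave them, and you might discard a line that would steer well in dimmer light.

Brightest needn't mean most attractive, and failure there wouldn't rule the neuron out. Try 1, 5, 20 and 100 percent with identical timing, and run the parental controls at each. Subtract their preference from that of the Chrimson flies at the same intensity, and check that the flies still walk normally, since stalled animals can look attracted. Confirm the best dose with fresh males, and record it as irradiance at the arena floor, because a percentage won't transfer to another chamber.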